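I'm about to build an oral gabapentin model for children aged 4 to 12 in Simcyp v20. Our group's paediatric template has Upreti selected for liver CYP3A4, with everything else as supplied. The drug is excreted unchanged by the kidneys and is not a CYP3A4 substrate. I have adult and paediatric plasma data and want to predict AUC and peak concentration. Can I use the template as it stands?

**Accepted answer:** Yes, its CYP3A4 settings are fine for this job.

The thing to watch with that template is that Upreti leaves intestinal CYP3A4 flat at the adult level. That matters for oral drugs that the enzyme metabolises extensively in the gut wall. With tacrolimus in paediatric kidney recipients, it gives an AUC about twice too large. There you would start with Upreti in the gut as well as the liver, which corrects most of the AUC error while leaving peaks high and troughs rather low. You would also try both gut settings against your own data, as the outcome differs among labs.

Your drug isn't a substrate, though. Gut CYP3A4 removes none of it, however much enzyme the virtual child has, so changing that curve would leave your predicted concentrations where they were. Your answer depends on absorption, distribution and how renal function scales with age and size.

Keep the default, put your effort into those inputs, and evaluate the model against your plasma data in the usual way.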